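Putting a probe into a living cell is a treatment, even when the probe is supposed to be resting. I see this in macrophages given an adamantane-tagged sugar as a docking site. Before meeting anything to dock with, they become more adhesive and migratory, probably because of the adamantane.

I see it again in the mould Aspergillus. A moderate amount of the actin marker Lifeact leaves colonies growing normally, yet makes their actin cables abnormally long and slow. Neither an unused tag nor a modest dose guarantees an undisturbed cell.

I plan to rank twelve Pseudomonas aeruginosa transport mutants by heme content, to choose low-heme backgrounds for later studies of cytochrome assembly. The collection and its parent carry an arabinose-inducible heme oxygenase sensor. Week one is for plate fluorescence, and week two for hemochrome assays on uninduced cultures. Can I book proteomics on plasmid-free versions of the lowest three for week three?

I'd be choosing with the probe present and using the strains with it absent. My uninduced sensor resembles the undocked tag, and healthy growth would tell me as little as it does in the mould. Some heme-degrading enzyme is made without arabinose. Perhaps through that leak, a mutant that is low in both of my tests can be high without the sensor. Several mutants do keep their direction, so screening is worthwhile, but I might spend the proteomics budget on a heme-rich strain.

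Lower expression helps with Lifeact, but here even no induction falls short of a sensor-free control. Week three must go to the shortlisted mutants and parent without plasmid, grown beside their sensor-carrying versions with matched heme supply and harvest. I'll measure heme per unit biomass by hemochrome and by porphyrin fluorescence minus an unheated blank, and book proteomics only for mutants that both assays find low without the sensor.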